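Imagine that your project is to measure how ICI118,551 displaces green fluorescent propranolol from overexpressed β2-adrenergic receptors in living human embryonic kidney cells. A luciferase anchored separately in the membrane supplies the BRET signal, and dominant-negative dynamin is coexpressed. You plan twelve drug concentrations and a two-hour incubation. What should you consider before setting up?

Bystander BRET reports acceptor density near the donor, which need not track competition alone.

**1. What does low-dose ICI118,551 do here at room temperature?**
It raises the signal above the tracer-only value, something simple competition cannot do.

**2. Does blocking internalization take care of this?**
No. The increase happens despite dominant-negative dynamin. Delivery of extra receptor to the surface is one possible cause.

**3. How should you run your twelve concentrations?**
Incubate them for two hours on ice, which brings back a regular curve. Then normalize to the tracer-only change and fit a one-site model.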